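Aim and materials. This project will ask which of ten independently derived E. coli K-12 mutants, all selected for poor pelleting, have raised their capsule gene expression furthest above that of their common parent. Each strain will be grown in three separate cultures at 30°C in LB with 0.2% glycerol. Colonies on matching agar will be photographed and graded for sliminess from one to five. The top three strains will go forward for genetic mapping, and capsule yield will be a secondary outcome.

Primary outcome. Strains will be ranked by transcript level of the capsule gene wza, measured by quantitative reverse-transcription PCR (RT-qPCR). Colony grades will play no part in selection. In such mutants grown this way, the slimiest strain has the lowest expression in broth, while less slimy ones can reach several times its level at 24 hours. Choosing by grade would therefore send the weakest expresser to mapping.

Sampling. Every culture will be sampled in exponential growth and at 24 hours, in the same medium and at the same temperature as the plates. The times will be analyzed separately because strains can change places.

Cell recovery. Attached capsule polymer makes these cells hard to pellet, especially at 24 hours. Before harvesting, we will spin 1 ml at 3,300 × g for 10 minutes beside the parent and compare turbidity at mid-depth with the starting value. Cultures that clear and pellet like the parent will be harvested with at least that spin. For the rest, we will retain the liquid, try spinning harder and longer, and verify recovery. Even 30 minutes at 15,000 × g can leave cells suspended.

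Calculation. For each sample, ΔCt will be the wza threshold cycle minus the 16S rRNA threshold cycle. Subtracting the parent's mean ΔCt at that time gives ΔΔCt. Provided that both products roughly double each cycle, fold expression is 2^(−ΔΔCt).

Secondary outcome. Yield needs its own assay, because a wide transcript gap can accompany a narrow polymer gap. Whole culture will be boiled for 15 minutes, clarified, digested to remove nucleic acids and protein, and dialyzed. Fucose, a sugar in the polymer, will be assayed against standards with sulfuric acid and cysteine at 400 nm. For shed polymer, we will spin unboiled culture at 15,000 × g for 30 minutes and process only the clear top zone. We will avoid 0.45 µm filters, which trap the polymer.

Decision. We will report both rankings and map the three strains with the highest 24-hour expression.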